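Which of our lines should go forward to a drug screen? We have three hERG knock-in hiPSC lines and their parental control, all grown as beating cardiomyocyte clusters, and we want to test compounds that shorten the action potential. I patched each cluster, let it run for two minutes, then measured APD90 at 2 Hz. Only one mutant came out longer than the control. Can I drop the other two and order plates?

Analyse those first two minutes before dropping anything. Pacing can hide prolongation, probably by triggering beats before the lines diverge in late-diastolic voltage. Average at least ten stable spontaneous beats and compare APD90, take-off potential and upstroke velocity. If a longer-APD line beats more slowly, compare overlapping cycle lengths. Then repeat the pacing at 1 Hz or lower where possible, counting capture failures, because 2 Hz can exclude your longest-APD clusters. Correct for testing both modes. How often this masking occurs is unknown, so let both results decide which lines you screen.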